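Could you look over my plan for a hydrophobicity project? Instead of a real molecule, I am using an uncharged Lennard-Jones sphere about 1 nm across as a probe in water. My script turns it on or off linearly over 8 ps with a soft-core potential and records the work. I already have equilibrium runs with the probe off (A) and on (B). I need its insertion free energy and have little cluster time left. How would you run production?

I would change the path, because linear growth evicts water late and irreversibly. Keep your soft core and add enveloping distribution sampling:

U = U_A − (kT/s) ln[1−λ + λexp(−s(ΔU−E)/kT)], where ΔU = U_B−U_A.

First, extract ΔU's means μ and standard deviations σ from both runs. Next, use E = (1−λ)μ_A + λμ_B and try s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). The minus sign matters most: lingering water holds ΔU above E, which strengthens coupling and clears the cavity sooner. Confirm that pilots dissipate less than your script. Finally, apply Bennett's estimator to both directions' work, including E's motion, and add μ_B.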